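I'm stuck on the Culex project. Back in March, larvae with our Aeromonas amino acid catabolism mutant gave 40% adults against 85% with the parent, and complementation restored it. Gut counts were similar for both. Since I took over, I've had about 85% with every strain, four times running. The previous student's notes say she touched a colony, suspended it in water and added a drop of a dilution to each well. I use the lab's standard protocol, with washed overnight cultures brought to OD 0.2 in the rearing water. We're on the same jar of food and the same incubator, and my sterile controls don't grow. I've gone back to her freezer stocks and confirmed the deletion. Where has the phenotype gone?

My best bet is that your inoculum is masking it. OD 0.2 is roughly 10⁸ cells per ml, probably orders of magnitude more than she added. That much biomass is food in itself and could supply whatever the mutant fails to provide. Her bacteria had to grow on the diet, where amino acid catabolism would matter. This masking isn't established for your pathway or for Culex, so test it before adding more repeats at OD 0.2.

Run parent, mutant and complemented strains from one hatch, with equal food and sterile controls, comparing her method with yours at OD 0.2 and diluted to about 10⁶, 10⁴ and 10³ CFU per ml. Plate the inocula, day three water and fourth instars, since similar gut counts don't exclude a difference in the water. Score pupation daily alongside adult emergence.

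If dilution restores the defect, standardise on the lowest dose at which the parent reliably supports development. Fewer adults despite normal bacterial counts would point to metabolism rather than poor growth or colonisation. If only her method works, compare plate-grown and broth-grown cells at matched CFU. If neither does, check her food ration and larval density.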